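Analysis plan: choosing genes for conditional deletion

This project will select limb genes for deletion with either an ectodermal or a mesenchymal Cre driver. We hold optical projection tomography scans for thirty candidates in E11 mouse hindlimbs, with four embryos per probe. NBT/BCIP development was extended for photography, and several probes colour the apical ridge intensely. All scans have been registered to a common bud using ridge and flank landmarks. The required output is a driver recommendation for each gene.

Drivers will not be chosen from the fraction of mapped signal in each tissue. Intense stain masks the ridge's autofluorescence and deprives registration of its guide. Ridge expression then spreads into the reference mesenchyme, which could lead us to delete a gene from cells that never express it.

1. We will inspect each unwarped anatomical scan for missing ridge. In affected specimens, signal mapped just beneath it will be flagged as probably artefactual, even when all replicates agree.
2. Flagged probes will be repeated using peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde.
3. Thin-plate splines will be fitted to anatomy, verified, and applied to expression. Four or more specimens will be combined by voxelwise median.
4. Known ridge-restricted and mesenchyme-restricted markers will be processed alongside. The error has no established size, so their overlap depth will define our unresolved zone.
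5. Because fluorescence only reduces the error, candidates within that zone will be assigned from tissue sections before breeding begins.

Broad domains extending far from the ridge can be scored from the existing scans. Genes confirmed in both layers will be considered for both drivers.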